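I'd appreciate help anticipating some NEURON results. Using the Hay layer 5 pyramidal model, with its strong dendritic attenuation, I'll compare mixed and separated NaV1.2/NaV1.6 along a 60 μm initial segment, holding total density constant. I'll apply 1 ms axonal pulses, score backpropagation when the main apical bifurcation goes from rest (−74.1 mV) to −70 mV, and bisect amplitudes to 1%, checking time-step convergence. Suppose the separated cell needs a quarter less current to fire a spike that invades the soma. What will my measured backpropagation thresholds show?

Your bisection will find the current at which the apical bifurcation first depolarizes by 4.1 mV. That is a small signal, so it is reasonable to ask whether the threshold would depend on the cutoff or recording site. It would if the dendritic response grew smoothly through −70 mV as you raised the current, or if a full somatic spike sometimes fell short of that level.

Neither is likely here. A 1 ms axonal pulse that fails to evoke an invading spike delivers little charge to the large somatic and dendritic membrane, and the response is filtered further along several hundred micrometres of apical trunk. It should leave the bifurcation close to rest. Once a spike invades the soma, the trunk is driven by an event of roughly 100 mV whose size depends little on the triggering pulse. Even with strong attenuation, this should clear 4.1 mV in both versions, which share the same soma and dendrites.

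The dendritic response therefore jumps across your criterion at the current that produces somatic invasion. Any other site or cutoff that distinguishes the two sides of that jump will return essentially the same current, and your 1% resolution is much finer than the difference in question.

Your measured backpropagation thresholds will track the somatic invasion thresholds, with the separated cell about 25% lower, at roughly 0.75 times the mixed value.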